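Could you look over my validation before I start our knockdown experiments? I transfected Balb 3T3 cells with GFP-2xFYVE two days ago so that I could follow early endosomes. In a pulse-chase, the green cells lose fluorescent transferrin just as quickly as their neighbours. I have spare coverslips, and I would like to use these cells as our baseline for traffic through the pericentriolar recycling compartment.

First check that the compartment is still there. By sequestering PI3P, 2xFYVE can mimic a Vps34 inhibitor and scatter Rab11a. Transferrin still exits on schedule, apparently straight from early endosomes, so your chase would miss this.

Load transferrin for 45 minutes on the spare coverslips, stain Rab11a and γ-tubulin, and collect confocal stacks. Compare centrosomal Rab11a clustering and transferrin overlap with Rab11a against untransfected neighbours, GFP alone and the non-binding double C215S probe. Include dim cells, which can also be affected. If no expression level matches the controls, use a probe-free baseline.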